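Someone imaging neurons would naturally assume that equal calcium signals mean equal firing. Yet I read that in mouse hippocampal slices, cells that have switched on the gene Fos give less fluorescence per spike, for unknown reasons. Identical analysis probably undercounts their firing in living animals.

My other reading concerns evolution. Repeatability is scored as the mutated genes that populations share, divided by all their mutated genes. Brief mutations private to one population enlarge only the divisor, so treatments rich in them look less repeatable. In both cases, the groups differ in a second quantity that enters the score.

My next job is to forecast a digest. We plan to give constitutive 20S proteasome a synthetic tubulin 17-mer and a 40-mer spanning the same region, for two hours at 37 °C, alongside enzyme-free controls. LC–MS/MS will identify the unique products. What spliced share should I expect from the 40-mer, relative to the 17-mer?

I too have a second quantity that can move my score without any change in chemistry, namely the amount of interior per pair of ends. Spliced share corresponds to inferred firing, and internal cleavage products dilute it as the brief mutations do. Neither analogy supplies the size, which I have to take as known: about half of end-retaining products are spliced, against roughly 13% of internal ones, probably because end fragments take just one cut. Counting pairings would have me predict a rise when a fall is likelier.

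If 10–30% of the 40-mer's products are terminal, I should forecast 17–24% spliced, against nearly half for the 17-mer. A pilot will give me the actual weighting. Unlike the brief mutations, my diluting products are the ones most relevant to biology, so I will keep them and report the classes separately. I will also exclude junctions present in faulty synthesis precursors, whose digestion products escape enzyme-free controls, and confirm key splices on a second, independent synthesis.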